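An analyst who sees the right mass, retention time and routine fragments will reasonably assume that the right compound is present. With demethylated microcystins, which contaminate water, isomers missing a different methyl group pass all three tests and inflate the result. Only fragments that locate the gap distinguish them. In general, agreement with a standard establishes identity only if the alternatives would disagree.

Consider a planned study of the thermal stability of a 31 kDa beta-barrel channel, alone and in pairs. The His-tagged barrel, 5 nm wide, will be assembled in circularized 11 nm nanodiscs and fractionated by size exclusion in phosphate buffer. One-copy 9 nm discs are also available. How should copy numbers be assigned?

Matching peaks to the available discs would again rely on a property that different species can share. The 9 nm preparation is the analyst's standard, and the two-copy disc is the isomer that mimics it. The stability of pairs could thus be credited to single channels.

In this system, two-copy discs can emerge after one-copy discs and coincide with the smaller standard. The probable reason is an exchange of lipid for protein inside a belt of fixed length. At 0.6 nm² per lipid, a 5 nm barrel excludes about 65 lipids from the two leaflets, removing some 45 kDa while adding 31.

Even total mass may therefore fail to distinguish the species. Keep each peak separate and count its barrels in cryo-EM class averages. Before measuring stability, confirm by calibrated densitometry that twice the channel-to-scaffold molar ratio gives the same number.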